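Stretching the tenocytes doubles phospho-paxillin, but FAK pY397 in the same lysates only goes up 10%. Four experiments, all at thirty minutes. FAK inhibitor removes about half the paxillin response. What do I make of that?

FAK probably contributes to the paxillin response, with another kinase, most likely Src, supplying the rest. A nearly flat pY397 is compatible with that, because this site is already well phosphorylated in adherent cells and reports catalytic activity imperfectly. You may also have missed an early peak.

I would run 0, 2, 5, 15 and 30 minutes, blotting for FAK pY397 and pY576/577, phospho-paxillin and their totals. A rise at pY576/577 would support Src-driven FAK activation.

Then compare FAK inhibitor, a Src inhibitor such as 1 µM saracatinib, and both, each with an unstretched control, since a lower baseline can masquerade as a smaller response. Check that your FAK inhibitor really abolishes pY397, as incomplete inhibition could also explain the remaining half.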